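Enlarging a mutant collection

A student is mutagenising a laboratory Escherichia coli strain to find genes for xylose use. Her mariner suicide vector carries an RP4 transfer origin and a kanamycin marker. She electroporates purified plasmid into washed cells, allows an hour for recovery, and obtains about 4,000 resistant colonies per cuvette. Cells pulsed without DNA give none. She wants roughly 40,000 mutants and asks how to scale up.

The usual way to enlarge a library is to scale up delivery, which can backfire when it means crowding recipients with RP4 donors. Standard suicide vectors lack entry exclusion, so recipients can be mated repeatedly until they die. In that setting, expressing trbK from the transferred DNA protects them and recovers more mutants.

This student, however, introduces purified DNA by electroporation. There are no donor cells to engage her recipients, and a transfer origin alone builds no mating machinery. Adding trbK would do nothing for her yield, so ordinary scaling is correct.

Divide the target by the yield per reaction: 40,000 divided by 4,000 is ten cuvettes. Prepare about twelve to allow for variation, using the same DNA amount, cell density and pulse settings. Keep recovery at one hour, since longer growth mostly adds siblings of existing mutants. Plate on kanamycin alongside a no-DNA control, check a sample of colonies for loss of the backbone, and pool the library. Finally, sequence the transposon junctions to count the independent insertions.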